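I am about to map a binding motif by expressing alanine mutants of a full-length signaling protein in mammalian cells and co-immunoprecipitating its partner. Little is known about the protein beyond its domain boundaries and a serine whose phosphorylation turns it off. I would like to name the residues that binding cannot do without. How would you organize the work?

That inhibitory serine shapes the design. A motif mutation might increase its phosphorylation and block binding indirectly, as happens with overexpressed GEF-H1 S399A and IKKε in HEK293T cells. For each mutant that loses binding, make a double with the inhibitory serine also changed to alanine. Run wild type, both singles and the double together, and normalize partner and site-specific phosphorylation signals to precipitated bait. Use wild type as the reference for singles, and the inhibitory-site mutant for the double. Even if rescue is only partial, drop that residue from your essential set.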